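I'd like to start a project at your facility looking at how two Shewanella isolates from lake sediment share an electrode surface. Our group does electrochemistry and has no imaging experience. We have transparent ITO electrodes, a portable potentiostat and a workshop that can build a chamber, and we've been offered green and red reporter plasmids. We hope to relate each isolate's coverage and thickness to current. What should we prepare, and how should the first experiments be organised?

Start by designing the chamber with us before your workshop builds it, because working distance decides what you can image. Standard ITO slides are too thick for most high-resolution objectives, so use ITO coverslips about 0.17 mm thick on an inverted microscope, or a dipping objective from above. Include reference and counter electrode ports, gas-tight seals and a small, defined working area.

The main biological catch is that GFP and common red proteins need oxygen to mature, while oxygen competes with your electrode for electrons. I'd begin with endpoint imaging, recording current anaerobically and then allowing an hour or two in air, checking that brightness plateaus. For live anaerobic imaging, consider oxygen-independent FAST tags.

First, make a green and a red version of each isolate, compare each with its parent for growth and current, and check plasmid retention without antibiotics. Next, image each alone on ITO to set exposure and check bleed-through, which can double as your training. Include the untagged parents and use one far-red stain on all six, because a reporter plasmid may make a particular isolate clump even when growth looks normal. Choose a green and red pair that match their parents in coverage and thickness, changing the reporter or vector if none does.

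Then run both monocultures, a 1:1 mixture and a sterile control at one potential, typically +0.2 V versus Ag/AgCl. Aim for three independent runs with five stacks per electrode, and extract coverage and thickness in BiofilmQ. The monocultures matter because mixed current can't be assigned directly to either isolate.

Bring the plasmid maps, electrode dimensions and a chamber sketch to our first meeting.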